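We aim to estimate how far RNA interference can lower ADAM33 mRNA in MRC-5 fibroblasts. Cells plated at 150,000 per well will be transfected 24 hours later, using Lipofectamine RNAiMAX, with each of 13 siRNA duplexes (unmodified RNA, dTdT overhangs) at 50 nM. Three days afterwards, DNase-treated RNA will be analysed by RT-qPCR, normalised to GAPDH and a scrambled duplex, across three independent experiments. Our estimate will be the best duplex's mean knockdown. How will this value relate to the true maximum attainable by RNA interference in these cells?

Knockdown depends mainly on the target site, delivery and the persistence of loaded silencing complexes. Thirteen duplexes make it likely that at least one hits a highly effective site, RNAiMAX generally transfects fibroblasts well, and 50 nM is normally on the dose plateau for a potent sequence.

Unmodified RNA is sensitive to nucleases, which would limit our estimate if the duplexes were destroyed before loading or silencing faded before harvest. Neither is likely here. The lipid complex protects them during delivery, and a guide strand loaded into Argonaute remains active for days. MRC-5 cells will divide only two or three times at most before harvest, so day three falls within the usual period of maximal silencing. Stabilising modifications chiefly help in prolonged experiments or in animals, and would add little under these conditions.

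Choosing the best of 13 noisy means slightly flatters the winner, while untested sites and a few untransfected cells leave a little room for improvement. With three independent experiments and strong knockdown, both effects should amount to only a few percentage points.

We will therefore read the best duplex's mean knockdown, reported with its variation between experiments, as a good approximation of the practical maximum for ADAM33 mRNA in MRC-5 cells. The true ceiling may be slightly higher, but a different siRNA chemistry is unlikely to raise it materially.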